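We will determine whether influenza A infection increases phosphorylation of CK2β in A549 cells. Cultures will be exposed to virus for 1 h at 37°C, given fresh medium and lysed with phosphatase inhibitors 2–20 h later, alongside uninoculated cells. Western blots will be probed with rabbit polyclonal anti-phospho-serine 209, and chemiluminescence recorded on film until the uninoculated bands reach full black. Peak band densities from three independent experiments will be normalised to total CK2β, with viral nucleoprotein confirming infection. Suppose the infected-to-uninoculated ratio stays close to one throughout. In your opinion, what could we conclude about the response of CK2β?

You could not conclude that CK2β phosphorylation is unchanged. As planned, the measurement would give a ratio near one even if infection increased it severalfold.

The decisive question is whether the signal has room to rise, and the exposure removes that room. Once the uninoculated bands reach full black, the film is saturated at their peaks. An infected band emitting two or five times as much light cannot become any darker. It may spread wider, but peak density ignores width. Normalising to total CK2β cannot recover the lost information, and three experiments would reproduce the same ceiling. Nucleoprotein would confirm infection without showing that the phosphorylation readout can respond.

The result would argue against a fall large enough to bring the bands out of saturation, assuming total CK2β is steady. It could not distinguish an increase, no change or a modest decrease. Serine 209 might also be heavily phosphorylated already in A549 cells, but a black band is no evidence of that, since a long enough exposure will blacken even a weak signal.

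Repeat the blots with a digital imager, or with film exposures short enough that every band remains grey. Include a lysate dilution series to establish the linear range for both antibodies, and measure background-subtracted, integrated band intensity. If the ratio still stays near one, you can conclude that infection produces no substantial change in serine 209 phosphorylation over 2–20 hours.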